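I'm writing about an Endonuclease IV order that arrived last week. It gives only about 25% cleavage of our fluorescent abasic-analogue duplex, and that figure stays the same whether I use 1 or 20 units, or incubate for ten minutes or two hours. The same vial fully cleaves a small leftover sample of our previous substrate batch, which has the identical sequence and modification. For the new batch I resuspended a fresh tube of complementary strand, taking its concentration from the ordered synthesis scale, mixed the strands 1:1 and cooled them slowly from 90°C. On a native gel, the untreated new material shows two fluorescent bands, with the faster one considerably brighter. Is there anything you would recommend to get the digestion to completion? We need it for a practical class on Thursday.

Your new batch most likely contains too little complementary strand, so adding more should fix it. The bright, faster band would be unpaired fluorescent strand, which Endonuclease IV cuts poorly. The enzyme is fine, since it fully cleaves your old batch.

The ordered synthesis scale describes the starting material, and the delivered yield is often only a fraction of that. Recalculate the concentration from the nanomoles on the tube or specification sheet, or better, measure A260 and use the supplied extinction coefficient. Your 25% plateau suggests you have about a quarter of the complement you need.

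To check today, anneal a fixed amount of labelled strand with 1, 2, 4, 6 and 8 times your original volume of complement in 10 mM Tris pH 8 with 50 mM NaCl. Heat to 90°C for three minutes, cool slowly and run a native gel beside the labelled strand alone. Choose the lowest amount that removes the fast band, add about 20% extra and confirm with a digest. You can rescue the existing batch by topping it up and reannealing.

If the fast band persists, check the complement's sequence and reorder straight away. For Thursday, anneal one batch for the whole class and test an aliquot the day before.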